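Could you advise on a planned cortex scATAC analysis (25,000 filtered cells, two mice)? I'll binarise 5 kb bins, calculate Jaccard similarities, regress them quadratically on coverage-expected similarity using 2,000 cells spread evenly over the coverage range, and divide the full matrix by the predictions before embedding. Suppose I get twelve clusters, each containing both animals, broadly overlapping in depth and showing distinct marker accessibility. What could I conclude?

Let's follow what each step does besides its job. Nuclear preparation and Tn5 exposure vary the fragments recovered per cell, and after binarising, deeper cells share more bins regardless of identity. Our regression targets that effect. Could fitting only 2,000 cells distort it? We are estimating three coefficients from about two million pairs, admittedly not independent, spanning the coverage range, so there is little extrapolation. To manufacture clusters, the remaining error would have to rival cell-type differences, and we would expect groups separated by depth. Instead, depths overlap and markers differ.

Handling can also stick nuclei together, creating doublets that appear in both mice. These might explain a small cluster with high coverage and mixed lineage markers, but hardly twelve with distinct profiles.

We can conclude that the analysis resolves twelve accessibility-defined populations, most likely real cortical cell types or subtypes, present in both animals and not driven mainly by depth or mouse. We can annotate them from their markers and proceed with the correction as planned. The exact number depends on clustering resolution, and their proportions reflect nuclear recovery as well as abundance in the tissue.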